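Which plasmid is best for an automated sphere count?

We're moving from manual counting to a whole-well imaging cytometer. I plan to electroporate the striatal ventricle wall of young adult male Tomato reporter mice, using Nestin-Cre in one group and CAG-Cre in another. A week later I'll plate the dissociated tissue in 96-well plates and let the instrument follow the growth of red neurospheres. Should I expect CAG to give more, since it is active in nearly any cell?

Expect essentially no red spheres from either group. A promoter only acts in cells that receive the plasmid, and electroporation of the adult mouse striatal wall misses the sphere-forming lineage with CAG, Nestin and GFAP alike. Your cytometer would see ordinary numbers of dark spheres plus short-lived red clumps of ten cells or fewer. With a loose size gate, it would count those clumps as successes.

Put the effort into delivery. In hGFAP-CreERT2;Rosa26-stop-Tomato mice, tamoxifen induction yields red spheres of full size. The tradeoff is that GFAP-positive cells are marked all through the niche, whether or not they touch the ventricle.

Gavage twice with tamoxifen in 9:1 corn oil:ethanol, using the dose approved for your line. Dissociate the wall after seven days, plate in 20 ng/ml EGF, and add EGF and 2% B27 weekly. Replating at two weeks helps show which colonies are transient.

Replace both plasmid groups with one tamoxifen-induced cohort, and set the software to count full-sized red spheres and small red clusters in separate gates.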